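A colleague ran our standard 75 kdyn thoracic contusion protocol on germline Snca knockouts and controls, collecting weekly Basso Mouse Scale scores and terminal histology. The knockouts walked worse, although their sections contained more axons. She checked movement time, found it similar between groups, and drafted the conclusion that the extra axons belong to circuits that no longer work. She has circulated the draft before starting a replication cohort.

The conclusion is premature, because working circuits may lack dopaminergic drive after injury even when activity looks normal. In the replication, score both genotypes blind on days 7 and 14, inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and rescore after 15 minutes. Compare within-mouse changes between genotypes, including randomized vehicle groups because this approach has little validation. If only knockouts temporarily step better, without moving more overall, weak drive becomes the likelier explanation. That would show a reversible deficit, although it would not prove dopamine deficiency.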